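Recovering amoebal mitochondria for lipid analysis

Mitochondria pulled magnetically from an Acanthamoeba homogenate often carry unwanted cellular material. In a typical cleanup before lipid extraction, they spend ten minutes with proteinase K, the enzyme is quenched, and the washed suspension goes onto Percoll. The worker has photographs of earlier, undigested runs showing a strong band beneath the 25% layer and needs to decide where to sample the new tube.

Plan to harvest at a 35%/50% boundary, and run undigested material in a second tube for reference. Use isotonic steps of 50%, 35% and 25% Percoll, with volumes of 2, 2 and 4 mL respectively. After an hour at about 42,000 g and 4 °C in swinging buckets, aspirate roughly 2 mL of the main band through the tube wall. Retain the other interface until it has been assayed.

The old photographs mislead because undigested mitochondria appear to be held up by light membranes from other organelles. Proteolysis is thought to sever these attachments, letting intact mitochondria pass through the 35% layer. The two upper layers differ by only about 0.01 g/mL, so a slight change suffices. Magnetic beads have no bearing on which boundary is reached.

Do not reject the deeper band as damaged or assume that it is pure. Test protease protection, and compare mitochondrial and contaminant markers across both fractions. Support for this behaviour is limited to one strain, so follow your own tubes if they differ.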